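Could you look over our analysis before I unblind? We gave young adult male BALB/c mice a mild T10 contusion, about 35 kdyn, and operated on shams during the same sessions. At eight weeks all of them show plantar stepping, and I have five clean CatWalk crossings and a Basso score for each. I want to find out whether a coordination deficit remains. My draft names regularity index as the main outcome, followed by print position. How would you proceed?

Keep regularity index as your main outcome, and compare the injured mice with their concurrent shams. I would change that choice for A/J mice, which step so irregularly without injury that a mild contusion can go unnoticed unless you examine girdle support. Yours are BALB/c. Their shams walk in a mostly regular sequence, leaving room for injury to lower the score.

1. Check the paw labels while you are still blinded, and retain only uninterrupted crossings.
2. Calculate the index as 100 × 4 × number of normal step patterns / total paw placements.
3. Average the five crossings so that each animal contributes one value.
4. Run a two-sided test, and give the group difference with its confidence interval. Your own shams are the reference, even if they fall somewhat short of 100%.
5. Analyze print position in the same way, as your secondary outcome. Injury tends to increase it in this strain.
6. Check whether the differences survive adjustment for walking speed and agree with the Basso scores.

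You can lock the plan with the outcomes you drafted.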